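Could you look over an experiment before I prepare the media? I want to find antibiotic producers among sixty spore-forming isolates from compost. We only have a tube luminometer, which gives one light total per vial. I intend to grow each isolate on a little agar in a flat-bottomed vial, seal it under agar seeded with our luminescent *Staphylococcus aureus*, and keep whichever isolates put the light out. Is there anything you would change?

Yes, add the reporter in broth. In microplate wells, agar can leave a luminous ring around potent producers and gives considerably more miscalls with *S. aureus*. Your vials may behave likewise, and the luminometer would count any ring.

First try both formats with known producers, including a tyrothricin producer, a fast-growing nonproducer, reporter alone and reporter-free blanks. Read at 24 and 48 hours. If broth takes producers to background while the nonproducer stays bright, screen that way in triplicate. Take isolates at or below the blank mean plus four standard deviations into a zone assay.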